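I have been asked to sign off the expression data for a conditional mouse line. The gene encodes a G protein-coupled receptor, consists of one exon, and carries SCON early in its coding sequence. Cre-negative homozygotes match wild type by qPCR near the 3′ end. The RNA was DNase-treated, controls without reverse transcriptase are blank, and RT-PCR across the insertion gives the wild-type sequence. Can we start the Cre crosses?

This gene has only one exon. In multi-exon genes, the cassette's donor can reach the next native exon and discard the rest of the host exon, unnoticed by distant qPCR. That varies between alleles, at an unknown frequency, so there I would measure the discarded portion's junction with the next exon and want its loss to shift the frame. Here no downstream exon offers an acceptor. The ordinary reading holds: the message is correctly spliced and normally abundant. I will approve the crosses and check protein loss after Cre as usual.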